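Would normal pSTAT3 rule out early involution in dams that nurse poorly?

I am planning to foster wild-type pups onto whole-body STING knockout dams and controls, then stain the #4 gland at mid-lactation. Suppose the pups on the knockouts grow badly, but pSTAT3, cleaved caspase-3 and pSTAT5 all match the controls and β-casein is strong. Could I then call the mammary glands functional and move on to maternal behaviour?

No. Those results are just what these dams give while their thoracic #3 glands are involuting. By mid-lactation, #3 is much smaller than in controls, with far fewer alveoli, high pSTAT3 and cleaved caspase-3, and low pSTAT5. The same mouse's #4 is normal for all three markers. Regression of #3 probably contributes to the poor growth.

The β-casein does not rescue the argument. It shows that milk protein is present in the tissue, and it stays strong in #4 even when the pups are doing badly. It cannot tell you that they receive enough milk.

Take #3 and #4 from every knockout and control, keep them in separate cassettes, and run H&E and your three markers on each. Look for alveolar loss together with that marker pattern. Compare like positions across genotypes, with one value per dam for each. Beforehand, log suckled teats and pup deaths, and top up litters to a constant size.

Move on to behaviour if neither position shows involution and the other three pairs look normal at dissection.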